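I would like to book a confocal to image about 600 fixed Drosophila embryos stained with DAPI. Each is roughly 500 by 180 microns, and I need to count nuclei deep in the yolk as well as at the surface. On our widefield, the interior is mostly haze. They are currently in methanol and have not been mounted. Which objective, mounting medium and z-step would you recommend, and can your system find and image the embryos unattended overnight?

I would clear the embryos in BABB (one part benzyl alcohol to two parts benzyl benzoate) and use a 20x or 25x multi-immersion objective, NA about 0.8, set for oil, with at least 250 microns of working distance. Yolk scatters light, so confocal alone won't recover the interior.

Give them three changes of dry methanol, then two of BABB, since residual water leaves them cloudy. Mount in rows under a #1.5 coverslip with 200 micron spacers. BABB attacks many plastics, nail varnish and objectives, so use glass and a compatible sealant approved by the facility. Cleared embryos almost vanish, so mark their position. Methyl salicylate is a good alternative if BABB is not allowed.

Start with 1.5 to 2 micron steps, 0.5 micron pixels and a 1 Airy unit pinhole, increasing 405 nm power with depth. Use 1 micron steps for crowded blastoderm nuclei. If deep DAPI remains dim, try a far-red DNA stain with RNase treatment, or two-photon imaging.

Unattended imaging needs a motorized stage and multiposition software, while automatic finding usually needs an extra module, so confirm both when booking. Otherwise, mark positions on a quick tiled overview. At two to three minutes per embryo, allow 20 to 30 hours over two or three nights. Book an hour first to test ten embryos, including your counting method.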